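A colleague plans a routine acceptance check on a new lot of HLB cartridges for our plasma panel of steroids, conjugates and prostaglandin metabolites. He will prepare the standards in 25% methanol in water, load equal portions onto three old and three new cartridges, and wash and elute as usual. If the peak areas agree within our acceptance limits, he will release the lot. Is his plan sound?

Yes, it is. Pretreatment becomes an issue when these compounds are extracted from spiked, stripped plasma by precipitation and solid-phase extraction. There, phosphoric acid cuts recovery and a short proteinase K digestion improves it. His standards are in methanol and water, with no protein to digest and no precipitation step in which to lose anything. Both lots receive the same solution, so the comparison measures cartridge performance directly. He should run the six cartridges as planned and release the new lot on agreement within the usual limits.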